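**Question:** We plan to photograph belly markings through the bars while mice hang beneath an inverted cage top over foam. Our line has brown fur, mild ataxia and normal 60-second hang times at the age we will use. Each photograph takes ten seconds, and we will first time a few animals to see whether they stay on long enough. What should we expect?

**Best answer:** Your pilot records success without asking how it is achieved, and a backup mechanism can make a faulty system look sound. Worms with a weak egg-passing pouch can appear normal while free to crawl, possibly because body movement helps empty it. Likewise, impaired mice can last a full minute on a grid, probably by holding still with hind paws hooked and tails curled around the bars.

Your mice may well do that, but it causes an error only when hang time is read as strength. You need to know whether they will remain on that same grid for ten seconds, and any way of holding on counts.

Expect most to stay on long enough. Time the pilot with a stopwatch on the lid that you will use, and if they last, take your photographs.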